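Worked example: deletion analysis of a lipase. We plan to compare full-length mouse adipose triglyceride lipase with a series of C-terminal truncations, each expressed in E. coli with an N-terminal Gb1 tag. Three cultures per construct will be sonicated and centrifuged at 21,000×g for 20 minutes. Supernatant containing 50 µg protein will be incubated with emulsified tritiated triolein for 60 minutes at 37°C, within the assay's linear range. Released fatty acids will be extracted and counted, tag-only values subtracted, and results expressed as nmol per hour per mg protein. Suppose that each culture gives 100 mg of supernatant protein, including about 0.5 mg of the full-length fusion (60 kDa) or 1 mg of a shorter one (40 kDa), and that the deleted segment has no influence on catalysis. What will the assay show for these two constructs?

Each reaction receives the same total protein, but the rate depends on how many lipase molecules that includes, so we need to check how far the constructs differ.

The full-length fusion is 0.5% of supernatant protein. A 50 µg sample contains 0.25 µg, which at 60 kDa is about 4.2 pmol. The shorter fusion is 1%, giving 0.5 µg, which at 40 kDa is 12.5 pmol. Twice the mass and 1.5 times as many molecules per microgram make three times as much enzyme.

With equal turnover and equal fractions correctly folded, the rate in the linear range follows that ratio. Subtracting tag-only values removes bacterial background but leaves the imbalance, and replicate cultures simply reproduce it. To compare catalysis, we should quantify each fusion, for example by a calibrated blot against Gb1, and express activity per mole of enzyme.

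As planned, the assay will show about threefold higher activity per mg for the truncation, falsely suggesting that the deleted segment inhibits the lipase.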